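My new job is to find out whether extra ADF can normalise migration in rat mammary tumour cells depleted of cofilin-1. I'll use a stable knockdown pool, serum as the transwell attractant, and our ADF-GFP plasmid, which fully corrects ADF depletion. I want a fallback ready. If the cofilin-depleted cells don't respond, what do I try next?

Everything I'd know about ADF would come from one enlarged version of it. Extra bulk can block some interactions and spare others. I'm reminded of the A2A adenosine receptor, where a large tag on the inner tail leaves antagonist binding intact but weakens signalling, probably by obstructing the G protein.

Correcting ADF depletion could be my equivalent of that reassuring binding test, with cofilin's duties being the ones that suffer. I'd then credit cofilin-1 with a unique role that it doesn't have. ADF-mRFP can mislead this way in these cells, for reasons not established. With GFP it's only a suspicion.

Still, full self-rescue can't validate a fusion's failure to replace its paralog, so untagged ADF comes next. I'll make it knockdown-resistant, with GFP produced separately, and build cofilin-1 to match. Both go into each knockdown alongside the fusion, with unrescued and undepleted cells for comparison and an immunoblot for dose. If only the untagged form of ADF cross-rescues, I'll record that ADF can substitute at that expression level.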